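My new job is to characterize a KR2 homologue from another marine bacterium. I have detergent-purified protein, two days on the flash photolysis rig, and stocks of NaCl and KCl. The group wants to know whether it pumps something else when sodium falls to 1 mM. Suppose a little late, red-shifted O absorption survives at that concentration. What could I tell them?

The usual first move would be to substitute KCl and credit the remainder to protons or leftover sodium. But in KR2 itself, in detergent at pH 7.2 and 1 mM sodium, 110 mM KCl lifts O from barely visible to small. Findings vary among labs, and the effect isn't established for homologues, so I need my own check. I'll treat potassium as a possible substrate and record with and without KCl, holding sodium and pH equal. Whether O appears or not, I'll name the ion only after measuring transport.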